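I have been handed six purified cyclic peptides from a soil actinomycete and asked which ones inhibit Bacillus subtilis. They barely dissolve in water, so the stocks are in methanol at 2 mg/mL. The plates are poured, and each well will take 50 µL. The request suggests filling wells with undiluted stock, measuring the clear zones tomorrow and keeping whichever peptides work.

Undiluted stock tests only 100 µg, and a blank there would not establish inactivity. I might expect poor solubility to make zones level off, but a hydrophobic peptide's zone can peak and then vanish at ten times that dose. The evidence covers only one compound and organism, so I will check ours directly.

Each peptide gets 0.05, 0.5, 5, 50 and 100 µg, always in 50 µL, beside a methanol control. Then I will add twofold steps on both sides of the largest zone and report the lowest active, best and highest active doses.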